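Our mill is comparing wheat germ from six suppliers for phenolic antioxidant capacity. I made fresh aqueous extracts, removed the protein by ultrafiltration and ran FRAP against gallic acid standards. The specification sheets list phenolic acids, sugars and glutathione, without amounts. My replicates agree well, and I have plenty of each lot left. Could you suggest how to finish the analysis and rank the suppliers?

Remeasure with the glutathione masked, because it could reorder your ranking. A thiol gives little FRAP color alone, yet at twice the phenol concentration it can roughly double the reading, and some pairings approach fivefold. This assay artifact often exceeds what simple recycling arithmetic predicts, so knowing the glutathione content would not give you a dependable correction.

1. Add a range of mercury(II) acetate doses to aliquots of each extract before the FRAP reagent. Mercury is highly toxic, so work away from food areas and arrange hazardous-waste disposal.
2. Choose the plateau where readings stop falling and the liquid remains clear. The target is about 2.5 moles per mole of thiol. Too little leaves active thiol and too much causes turbidity, both of which inflate absorbance.
3. Verify that the blank is unaffected and that masked gallic acid plus glutathione agrees with gallic acid alone within about 10%.
4. Rank suppliers by their plateau values per gram.

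This guidance comes from pure compounds, so also test it in spiked extract. For combined phenolic and thiol capacity, choose CUPRAC without mercury.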